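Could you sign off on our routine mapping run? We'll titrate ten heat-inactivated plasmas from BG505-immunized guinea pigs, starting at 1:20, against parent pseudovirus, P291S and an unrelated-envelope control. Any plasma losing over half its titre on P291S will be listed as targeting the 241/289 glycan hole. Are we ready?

Your labels depend on one substitution doing exactly one thing. Proteins rarely divide their jobs so neatly: a substitution meant simply to switch off a yeast lipid pump also depletes both its subunits, for reasons still unproven. Yours closes the hole but also blocks C3/V4 antibodies, so their activity would enter your hole column unnoticed.

P291S sensitivity cannot establish hole specificity, so extend the run first. Add separate S241N and T465N knock-ins and, at minimum, mutants at glycan 339 and residues 357–360. Provisionally call the hole when S241N escapes and the C3/V4 mutants don't, remembering that S241N can block fusion-peptide antibodies too. Loss at 357–360 alone means only "C3-region." If glycan 339 is also needed and S241N is tolerated, favour C3/V4 and check glycan 392, however completely P291S escapes.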